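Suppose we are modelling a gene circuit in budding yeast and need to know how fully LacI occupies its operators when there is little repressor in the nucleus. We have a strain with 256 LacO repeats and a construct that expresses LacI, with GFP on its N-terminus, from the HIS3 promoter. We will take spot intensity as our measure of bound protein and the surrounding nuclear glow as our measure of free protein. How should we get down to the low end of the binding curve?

Many of you will want to attach the CLN2 PEST degron, and it does bring the glow down about tenfold. But in budding yeast, that fusion makes spots roughly 15 times dimmer than weakly expressed, degron-free GFP-LacI does at about the same background. Think about what that does to your model. You have one value on the horizontal axis and two very different values on the vertical axis. Fit the degron data, and you will badly underestimate binding by the stable repressor.

Nobody has settled why. Degradation might pull LacI off the DNA, the degron might interfere with binding, or some of the glow might come from fragments that cannot bind. So please don't add a degradation term and consider the data corrected. We can avoid the problem without knowing its cause, by making less protein.

First, keep GFP-LacI free of any degron and replace the HIS3 promoter with the weak REV1 promoter. This is the step that matters most.

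Second, pick a few independent transformants and confirm that they have kept the full array, because losing repeats also dims a spot.

Third, image them alongside the original HIS3 strain with identical settings and no saturated pixels. Include cells without GFP so that you can subtract autofluorescence.

Fourth, in each cell, measure the nuclear background away from the spot. Then sum the intensity over the spot and subtract the background expected in that area.

Fifth, plot spot signal against background. If the curve reaches a plateau, divide by that plateau to get occupancy relative to the array's maximum.

If somebody offers you a degron strain to fill in the low end, compare it with the stable version in cells of matched background, using the same array and tag position, before pooling anything. For our model, the low points will come from stable GFP-LacI under REV1.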